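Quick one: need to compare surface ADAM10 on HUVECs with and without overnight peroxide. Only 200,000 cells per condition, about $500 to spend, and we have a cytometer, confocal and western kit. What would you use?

I'd use flow cytometry on live, unpermeabilised cells. It measures surface protein directly, and 200,000 cells per condition is plenty. A PE anti-human ADAM10 antibody such as clone SHM14, plus a matched isotype, should fit your budget.

1. Choose a peroxide dose that leaves most cells alive. Around 100 to 200 µM is a reasonable start, but pilot it because toxicity depends on density and medium.
2. Lift both conditions identically with brief Accutase, avoiding trypsin. Check once against EDTA alone on spare cells to confirm the epitope survives.
3. Split each condition into ADAM10, isotype and unstained tubes. Peroxide can raise autofluorescence, so each needs its own background.
4. Stain in 50 to 100 µL of PBS with 1% BSA for 30 minutes on ice, at the supplier's recommended concentration. Wash twice and add DAPI to exclude dead cells. A V-bottom plate reduces losses.
5. Collect 5,000 to 10,000 live singlets and compare background-subtracted median fluorescence across three independent experiments. Watch forward scatter, since stressed HUVECs can enlarge and look brighter.

If staining falls with peroxide, add annexin V in calcium-containing buffer and compare only annexin-negative cells, since DAPI misses early apoptosis. Apoptosis appears to hide the epitope of ADAM10 clone 11G2 on T cells, though this may not apply to HUVECs or SHM14.

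Confocal on unpermeabilised monolayers is better if you care about junctional localisation or the cells lift badly. I'd skip the western, which measures total ADAM10 unless you add surface biotinylation, a stretch with so few cells.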